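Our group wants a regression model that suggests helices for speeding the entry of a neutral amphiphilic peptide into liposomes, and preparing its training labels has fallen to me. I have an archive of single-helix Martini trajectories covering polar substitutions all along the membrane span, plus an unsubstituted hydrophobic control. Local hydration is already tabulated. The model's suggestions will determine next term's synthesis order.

I should base the labels on central tail depletion and keep hydration secondary. Trained on water alone, the model would learn to avoid midplane substitutions, which aid crossing by displacing tails without wetting the core. For each helix, I will average tail beads inside a 2.0 nm lateral radius and within 0.5 nm of the midplane, then subtract that from the control's mean. This proxy has a mixed record across labs, so before training I will check it against computed barriers for the most depleted and most hydrated designs.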